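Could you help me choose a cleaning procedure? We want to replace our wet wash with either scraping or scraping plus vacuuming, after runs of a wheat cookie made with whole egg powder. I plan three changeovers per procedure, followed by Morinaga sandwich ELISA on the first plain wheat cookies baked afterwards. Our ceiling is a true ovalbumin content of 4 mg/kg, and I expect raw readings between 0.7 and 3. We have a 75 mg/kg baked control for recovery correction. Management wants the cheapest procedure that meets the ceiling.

Bake a reference containing 4 mg/kg ovalbumin, with the egg added to the dough, and judge every procedure against it. Your kit recovers roughly four fifths from cookies like your control, but only a bit over a third at a few mg/kg. Correcting with the control would roughly halve your carryover figures. A procedure that leaves 6 mg/kg would appear to leave about 3, and you could adopt it for years.

1. Use the plain cookie's recipe and oven settings to make an egg-free blank and batches at 1, 2, 4 and 8 mg/kg. A diluted premix of your whole egg powder is one way to deliver such small doses.

2. Assign each level by dividing the milligrams of ovalbumin added by the kilograms of baked cookies. Dough weight would give the wrong value because water leaves in the oven.

3. Prepare a second 4 mg/kg batch independently, starting from a fresh weighing of egg powder.

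4. Extract the references alongside the changeover samples, using replicate extractions so that you can estimate measurement uncertainty.

5. To put numbers on the carryover, try interpolation first. For a reading y between reference readings y1 and y2, with true contents c1 and c2, calculate c1 + (y − y1)(c2 − c1)/(y2 − y1). Check that this returns an accurate value for the independent batch. Report anything under the 1 mg/kg reference as below that level, without extrapolating.

6. Hold the trial cookies until the references have been measured. Even a raw reading of 2 could be over your ceiling.

7. Count a changeover as successful only if its cookies read below the 4 mg/kg reference by more than the measurement uncertainty.

Recommend the cheaper dry procedure if it succeeds in all three changeovers, or the dearer one if only that does. If neither does, keep the wet wash.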